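A virologist would expect "universal" influenza primers to type any sample rich in virus. Yet primers validated mainly on bird viruses can fail on most European pig swabs. Another viral gene still amplifies from the same material, so poor fit to the swine lineages is probably responsible.

Genome analysts face something similar. Their standard repeat searches target scattered elements and short units, and can pass over long tandem arrays. The total looks reasonable until a separate tandem search exposes the gap. In both fields, a supposedly general method covers only part of a varied class.

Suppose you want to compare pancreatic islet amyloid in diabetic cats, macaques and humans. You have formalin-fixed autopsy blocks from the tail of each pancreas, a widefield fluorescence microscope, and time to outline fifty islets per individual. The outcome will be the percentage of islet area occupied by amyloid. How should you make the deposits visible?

One measurement must span several related targets, and any that lacks the recognised feature will read low.

| Part | Influenza | Genome | Islets |
|---|---|---|---|
| Detector | Primers | Repeat search | Amyloid dye |
| Familiar form | Bird lineages | Scattered elements | Fibrils used for validation |
| Form at risk | Pig lineages | Long arrays | Another species' fibrils |
| Independent view | Another gene | Tandem search | Unrelated dye plus antibody |

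A difference in dye binding could thus pass for a species difference in disease. Whether it does in islets needs testing.

Be particularly careful about treating oligothiophenes as all-purpose stains. Both pFTAA and HS-84 label A117V prion protein plaques, but can miss F198S cerebellar cores while brightening their surroundings, probably amyloid-β. Position therefore matters as well as signal.

For each species, stain adjacent sections with your candidate dye, thioflavin S and an islet amyloid polypeptide antibody reactive in that species. Include known dye-positive tissue. Map the extracellular deposits positive for both thioflavin and antibody, and accept the candidate only if it reproduces that map in all three species.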